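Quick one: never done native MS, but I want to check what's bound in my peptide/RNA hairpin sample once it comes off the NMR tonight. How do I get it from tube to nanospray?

Exchange it into ammonium acetate made in ordinary water, which removes the NMR salts and washes out any deuterium. Tonight, recover the sample with a long pipette into an RNase-free, low-binding tube and refrigerate it.

Dilute about 50 µL to 500 µL with 150 mM ammonium acetate, near pH 7, and concentrate it in a rinsed 3 kDa centrifugal filter. Repeat five or six times, since RNA holds on to sodium. A small or weakly bound peptide can wash through, so add some back from a salt-free stock if needed. If your sample is around 1 mM with very little salt, try simple dilution first. Use the same ammonium acetate in H₂O, since a high D₂O content can hide the peptide in negative mode while the RNA still looks fine.

Dilute to 5 to 10 µM, spin hard for five minutes and load 2 to 3 µL from the top into a nanospray needle. Start in negative mode at about 0.8 to 1.2 kV, with low source temperature and cone and collision voltages, scanning m/z 500 to 4,000. Try positive mode too, especially for free peptide.

Work out the free and bound masses beforehand, including any isotope labels, and run the RNA alone if you can. Ladders spaced by 22 Da mean it needs more desalting. If you see both partners but no complex, lower the voltages before concluding that nothing is bound.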